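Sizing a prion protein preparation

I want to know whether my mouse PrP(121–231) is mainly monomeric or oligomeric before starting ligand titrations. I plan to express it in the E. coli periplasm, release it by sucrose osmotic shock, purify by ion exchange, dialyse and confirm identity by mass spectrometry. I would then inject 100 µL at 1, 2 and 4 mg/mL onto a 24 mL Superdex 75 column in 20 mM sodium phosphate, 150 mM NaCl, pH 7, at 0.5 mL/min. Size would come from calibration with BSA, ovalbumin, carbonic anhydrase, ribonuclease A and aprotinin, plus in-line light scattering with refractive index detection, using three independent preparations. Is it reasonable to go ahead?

My first question is whether this route should deliver properly folded material. PrP(121–231) is the globular domain, roughly 13 kDa, with one disulfide that the oxidizing periplasm can form. It lacks the flexible N-terminal region responsible for much of full-length PrP's susceptibility to proteolysis and its stickiness. Some clipping remains possible, but mass spectrometry should reveal it.

Next I wonder about sucrose from the osmotic shock, since it contributes to refractive index and can carry particles that scatter light. However, ion exchange and dialysis both precede the measurement, and any remaining sugar should elute near the total column volume, after the protein. I see little chance of it distorting the calculated mass.

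The domain could also interact with the resin or migrate differently from the standards because of its shape. The 150 mM salt should suppress most electrostatic retention, and light scattering gives mass independently of elution position. Superdex 75 suits the separation of this monomer from a dimer of roughly 26 kDa, while large aggregates would appear near the void. Small proteins scatter weakly, but loads of 100 to 400 µg should give usable signals, particularly at the upper end.

Finally, I consider whether weak oligomers could fall apart as the sample dilutes on the column, by roughly five- to tenfold. They could, but the fourfold loading series should expose appreciable association as a trend in mass or peak shape, and the refractive index trace gives the concentration at which each mass applies. Very weak association at much higher concentrations could escape detection, but that hardly undermines a check on whether the preparation is mainly monomeric.

I would go ahead as planned. None of these risks looks large enough to justify a change, and I am fairly confident the measurement will distinguish a mainly monomeric preparation from an oligomeric one under these conditions.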